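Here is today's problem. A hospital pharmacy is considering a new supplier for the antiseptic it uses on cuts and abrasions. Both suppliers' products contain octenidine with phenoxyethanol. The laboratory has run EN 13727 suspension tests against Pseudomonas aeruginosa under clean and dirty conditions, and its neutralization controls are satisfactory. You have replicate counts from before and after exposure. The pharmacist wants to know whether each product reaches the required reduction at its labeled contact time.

Before calculating, ask whether those two loads suit the active ingredient. They can mislead badly with dilute hypochlorite or hypochlorous acid. Peptides in wound fluid appear to use up chlorine more readily than intact albumin, so the clean condition flatters such rinses, while the red cells in the dirty condition can penalize them too heavily. There you would suspend the bacteria in peptone broth, finishing at 2 g/L peptone and 0.3 g/L albumin.

Now look at our labels. They say octenidine with phenoxyethanol. Killing does not depend on a small supply of reactive chlorine, and the choice among these loads makes little practical difference for this combination. So we use the counts we have.

For each replicate, take log10 of the starting count, corrected for dilution into the test mixture, and subtract log10 of the surviving count. Where nothing grew, use the detection limit and report the reduction as a lower bound. Compare each product with the requirement under each condition, and send the pharmacist that table. The standard test answers her question.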